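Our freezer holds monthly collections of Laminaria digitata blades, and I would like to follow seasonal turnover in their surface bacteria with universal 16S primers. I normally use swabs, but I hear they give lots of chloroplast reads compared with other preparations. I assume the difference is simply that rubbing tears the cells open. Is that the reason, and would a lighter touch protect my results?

Compare swabbing with washing on spare blades before committing the archive. In frozen Saccharina japonica and Palmaria stenogona, washes give less DNA but a smaller chloroplast fraction than swabs or homogenates. Laminaria need not follow suit, and in Ulva lactuca washing does not clearly beat homogenizing.

Swabs do damage cells, and avoiding that damage is the leading explanation for the difference. However, washes also get a clearing spin, which might itself account for the improvement, so I would not count on lighter rubbing.

Swab three pieces. Shake another three, 1.5–5 g each, in PBS plus 1% BFR Peroxyvir biofilm remover at 180 rpm and 25 °C for two hours. Centrifuge for 15 minutes at 300 × g, then pellet the supernatant for 10 minutes at 10,000 × g and 4 °C.

Extract everything with QIAamp Fast DNA Stool, my choice over GeneJET for kelp because even its barely detectable Saccharina extracts sequence well. Check amplification neat, tenfold and hundredfold diluted, and sequence with a blank. If washing cuts the chloroplast fraction and preserves adequate bacterial depth, use it for every month.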